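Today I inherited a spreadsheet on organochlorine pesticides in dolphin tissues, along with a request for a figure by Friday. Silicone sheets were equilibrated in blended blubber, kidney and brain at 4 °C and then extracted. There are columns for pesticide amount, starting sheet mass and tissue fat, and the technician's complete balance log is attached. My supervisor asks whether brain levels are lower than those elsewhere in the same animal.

A quick plot of amount per sheet mass could make brain look lowest even if all three organs were equal. Pesticide rides into silicone with absorbed fat, inflating brain values by perhaps 7%, kidney by 15% and blubber by around a quarter or more. A large contrast would survive that, but a slight kidney excess might vanish.

Adjusting by the fat column would push the kidney comparison further astray. Brain is the fattier of the two, yet its sheets tend to pick up half as much. An average gain would leave the ratios untouched.

So my first job is to find each sheet's cleaned, dried final weight in the log. Its increase over the starting mass m, expressed as a fraction, is f. I then divide the blank-corrected amount by m(1 + Kf), using each pesticide's lipid/silicone partition coefficient for K, or 23 as a stopgap. Multiplying by K puts the result on a lipid basis.

I'll plot both versions for each dolphin. The twofold rule has little data behind it, and brain gains are noisy, so I'll inspect the blanks and duplicates too.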